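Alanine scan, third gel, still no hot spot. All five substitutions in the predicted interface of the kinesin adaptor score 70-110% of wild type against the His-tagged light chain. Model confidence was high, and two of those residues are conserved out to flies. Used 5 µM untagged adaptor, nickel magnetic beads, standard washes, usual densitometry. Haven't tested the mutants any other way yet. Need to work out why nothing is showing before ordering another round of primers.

My best bet is that 5 µM adaptor saturates the assay and hides the differences. If the wild-type Kd is 50 nM, a mutant that binds 20 times more weakly still gives about 83% occupancy, right inside my range. If the adaptor is a dimer, gripping two light chains on a crowded bead would mask even more. The primers can wait.

First I need to rule out another assay problem, which is adaptor sticking to the nickel beads or precipitating onto them. I'll run 5 µM wild type with and without light chain. Similar bands would mean I've been measuring background, in which case I'll spin the adaptor hard before use, include 20 mM imidazole and 0.05% Tween 20, and change tubes before eluting. A twofold dilution series of one eluate on the same gel will show whether the densitometry is linear.

If my scores were divided by recovered light chain, I'll also compare that band with a light-chain-only lane. Binding may help a His-tagged bait survive imidazole washes, in which case dividing makes weak mutants look closer to wild type. If recovery depends on the adaptor, I'll compare background-subtracted adaptor at fixed light-chain input and report the light chain separately.

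If binding depends on the bait, I'll titrate wild type from about 7 nM to 5 µM in threefold steps. The light chain should be sparse on the beads and ideally below the Kd, so I'll start near 20 nM and use a larger volume with a fluorescent stain or quantitative blot. Then I'll compare all five mutants in triplicate at a dose giving a third to half of maximal wild-type binding, with matched inputs and wash times. There, a 20-fold loss should cut the signal to about a tenth. If the bands are too faint, BLI or competition anisotropy would give me affinities instead.

If the mutants still match wild type, either the binding energy is spread over several contacts or the model has the wrong site, since neither confidence nor conservation proves that a residue matters for this interaction. I'd then order a double mutant of the conserved pair, a charge reversal in the middle of the interface and a deletion of the predicted segment. If binding survives the deletion, I'll look for a second light-chain binding motif and map it with truncations.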